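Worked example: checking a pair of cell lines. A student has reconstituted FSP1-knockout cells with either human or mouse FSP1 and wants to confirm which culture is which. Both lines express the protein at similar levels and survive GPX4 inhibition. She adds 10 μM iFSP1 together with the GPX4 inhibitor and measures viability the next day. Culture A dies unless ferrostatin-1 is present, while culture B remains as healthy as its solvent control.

An inhibitor's species selectivity belongs to the assay in which it is measured. With purified FSP1 in an NADH/resazurin reaction, iFSP1 can inhibit the mouse enzyme too. A dose of 30 μM then suppresses both proteins, and telling them apart calls for reference curves and a dose near 2 μM. This student, however, measured the survival of living cells, where 10 μM iFSP1 does behave as human-specific. The ordinary interpretation therefore stands. Culture A, which undergoes ferroptosis, carries human FSP1, and culture B carries mouse FSP1. No change of dose is needed.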